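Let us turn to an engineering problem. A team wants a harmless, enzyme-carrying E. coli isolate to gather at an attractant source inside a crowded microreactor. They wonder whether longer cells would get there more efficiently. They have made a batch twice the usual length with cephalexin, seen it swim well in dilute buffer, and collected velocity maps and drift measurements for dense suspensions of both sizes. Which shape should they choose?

They cannot choose until they know that shape is what they compared. Cephalexin elongation can make cells bearing Antigen 43 far more prone to aggregate. Aggregates might exaggerate coordinated motion and slow migration, though that bias is not well characterized. Lone swimmers will look fine, and normalization will not rescue the data, because adhesion increases with encounters too.

Begin, then, with microscopy or settling of both batches, as crowded and as old as they will ever be in the assay. A dispersed isolate can be used as it is. If Antigen 43 causes clumps, delete its gene, flu, and use that mutant for both sizes. Verify that it swirls and chemotaxes like its parent when untreated, and stays separate and normally motile when elongated. An unfamiliar isolate may use other adhesins, and switching to genetic elongation would require a fresh check.

Next, cover volume fractions of roughly 0.0005 to 0.1 at several depths. Count cells where you film, and use dye to verify the gradient.

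From the Fourier-transformed velocities, calculate E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩), where A is the viewing area. The dense-sample peak q* gives a vortex size of π/q*. Its height above the dilute value is your collective amplitude.

Now measure swimming speed, v₀, at each density, since it may double. In differential dynamic microscopy, stay on the low-q plateau for long cells or you will underestimate it. Divide drift by the motile fraction and v₀², then by that size's dilute result. Plot this against amplitude. Overlapping curves suggest that length changes the response to crowding through flow.

What should you expect? Crowding can erase most chemotaxis. Nonsticky long cells may swirl less and retain more of it at depths of a few tens of micrometers, with little difference below about ten. Evidence across strains is thin, so the team should test at its own reactor depth.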